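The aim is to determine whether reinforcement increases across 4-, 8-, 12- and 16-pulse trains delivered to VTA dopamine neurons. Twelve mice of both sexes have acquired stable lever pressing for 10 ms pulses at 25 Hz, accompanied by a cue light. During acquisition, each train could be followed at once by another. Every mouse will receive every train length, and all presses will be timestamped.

The primary comparison will use a 1 s lockout beginning at train offset. The acquisition schedule alone is unsuitable because short and long trains can both saturate pressing speed, concealing differences in strength.

With the cue light disabled, each session will present one train length under lockouts of 0, 1, 3, 10 and 0 s, for 10 minutes apiece. The closing block will assess fatigue. The outcome will be the square root of presses during the final five minutes, including unrewarded presses. A repeated-measures model will test the interaction of train length with lockout, and a sensitivity analysis will omit presses made during light delivery. Trains earned will be secondary because the schedule limits them.

The 1 s value rests on limited evidence from male mice and may not transfer between laboratories. Pauses of 3 s or more can reduce mouse responding for all trains, although rats can maintain it at 20 s. Before fixing the value, we will pilot it, raising it slightly if every train remains near baseline and lowering it if every train nears extinction.

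We will also pilot random ratios of 5–10. These are exploratory because ratios can abolish pressing, and their success in rats concerns frequency rather than duration.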